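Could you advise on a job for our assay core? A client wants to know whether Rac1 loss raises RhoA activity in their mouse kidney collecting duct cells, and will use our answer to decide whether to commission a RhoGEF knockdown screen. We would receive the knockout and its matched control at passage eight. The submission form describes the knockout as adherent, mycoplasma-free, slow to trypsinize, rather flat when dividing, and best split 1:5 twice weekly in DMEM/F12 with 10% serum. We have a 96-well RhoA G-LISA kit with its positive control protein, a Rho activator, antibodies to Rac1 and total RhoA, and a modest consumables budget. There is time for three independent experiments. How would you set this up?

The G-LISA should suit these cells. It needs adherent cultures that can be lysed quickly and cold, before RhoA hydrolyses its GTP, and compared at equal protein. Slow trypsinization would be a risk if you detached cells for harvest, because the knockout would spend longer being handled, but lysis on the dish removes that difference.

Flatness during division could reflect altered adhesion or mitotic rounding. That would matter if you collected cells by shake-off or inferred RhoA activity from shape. It also raises the question of whether RhoA differs during only part of the cycle. An unsynchronized lysate would dilute such a difference, and the client could cancel a worthwhile screen. Logic takes you as far as comparing matched stages. The rest had to be discovered by measurement, and the data so far are sparse: in Rac1-deficient collecting duct cells, excess activity tends to show in G2 and can be undetectable in mixed or early S cultures.

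Test this by comparing both lines asynchronously, after a double 2 mM thymidine block, and after 16 to 20 hours in about 9 µM RO-3306 to hold them in G2. Pilot the blocks for similar enrichment by DNA content, and keep serum and confluence matched. Lyse on the dish, on ice, while the cells are still arrested. Run equal protein from three passages with the activator and kit controls, alongside Rac1 and total RhoA blots. Give the client a ratio for each condition, and recommend the screen if activation rises consistently, even in G2 alone.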